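A chemist seeing poor yield from an iodine-driven guanidine synthesis might hastily blame an unreactive amine. Yet when the intended partner is a secondary amine, the base tetramethylpiperidine, itself a secondary amine, captures some of the intermediate that the partner needs.

A microbiologist can be similarly misled when a bacterium barely colours a distant fungus on nutrient agar. Sparse fungus colours clearly, possibly because dense growth leaves too little inducer per cell. In both cases, an apparent inability may just reflect other takers for a limited supply.

Users changing culture vessels should bear this in mind.

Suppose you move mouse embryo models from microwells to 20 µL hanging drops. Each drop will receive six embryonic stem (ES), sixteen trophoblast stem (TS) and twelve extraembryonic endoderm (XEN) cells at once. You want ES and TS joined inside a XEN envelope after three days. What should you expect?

The ES surface corresponds to the intermediate or the inducer, with XEN and TS as its takers. We would suspect that many drops will hold XEN-wrapped ES with TS outside, tempting you to conclude that drops cannot support assembly. Unlike the chemist's base, however, XEN cannot be swapped out, because the finished structure needs it.

XEN adheres to ES more strongly than TS does. In microwells, about five XEN cells leave room for TS, whereas about ten can block it. Results are mixed across labs, and cells may meet differently in drops, so test four, six and twelve XEN cells with ES and TS unchanged. Stain each lineage on days 1 and 3. Choose a dose that covers ES only partly at first and later surrounds both touching compartments.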